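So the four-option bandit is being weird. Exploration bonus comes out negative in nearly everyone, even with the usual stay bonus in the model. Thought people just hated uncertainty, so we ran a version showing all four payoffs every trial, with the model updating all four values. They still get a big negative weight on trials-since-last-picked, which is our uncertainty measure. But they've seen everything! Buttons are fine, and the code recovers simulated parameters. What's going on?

Your uncertainty term is most likely measuring habit. With all payoffs shown, trials-since-last-picked no longer tracks uncertainty, but it still tracks choice history. A stay bonus covers only the previous trial, so any longer tendency to return to recent choices has to appear as a negative exploration weight. Parameter recovery wouldn't catch that, because the simulated data come from the same model.

Replace the stay bonus with a choice trace H for each option. Start at zero and after every trial add α(chosen − H), where chosen is 1 or 0. Fit its weight and α between 0 and 1; α = 1 gives your current model. Try it on the full-feedback data first, where the negative weight should shrink towards zero. For a quick check, regress choice on the last ten or so choices and payoffs. Habit predicts choice effects well beyond lag one.

The other good candidate is that people pay less attention to payoffs they didn't receive, so showing everything doesn't mean they learned everything. That would appear as weaker effects of forgone payoffs in the same regression, and calls for separate chosen and unchosen learning rates. Add option intercepts too, to absorb fixed favourites.

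Then refit the original task with the trace and Kalman posterior standard deviation as uncertainty. Counting the distinct other options tried since an option was last picked (0 to 3) may fit as well or better, so compare that too, keeping the trace. Check that you can recover the habit and exploration weights together. If they trade off badly, add forced sampling or occasionally reveal unchosen payoffs, so information varies independently of choice. Until then, I wouldn't call this uncertainty aversion.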